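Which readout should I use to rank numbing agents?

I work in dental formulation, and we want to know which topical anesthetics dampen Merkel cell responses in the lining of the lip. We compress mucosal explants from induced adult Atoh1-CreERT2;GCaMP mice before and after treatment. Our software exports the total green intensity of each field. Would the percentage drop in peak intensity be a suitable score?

That score could rank drugs by their effects on the wrong cells. Elsewhere in the mouth, your driver can label predominantly non-Merkel epithelium, which has its own calcium response to compression. A compound that quiets those cells could win while leaving Merkel cells untouched.

The evidence is narrow and may not extend to lip, so test your material. Costain explants for GFP and keratin 8 (K8), then calculate the share of GFP-positive cells that also contain K8. If nearly all do, keep the line. Otherwise, try VGLUT3-Cre, which is highly selective within palatal epithelium, and verify it in lip the same way.

Replace field totals with outlines of individual Merkel cell bodies, around 9–12 µm in diameter. Remove background and find each peak (F − F0)/F0, taking F0 as the prestimulus level. For cells that responded initially, score inhibition as 1 − (peak after/peak before), alongside vehicle controls.

Until identity is established, your exports support only claims about drug effects on labeled epithelial cells.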